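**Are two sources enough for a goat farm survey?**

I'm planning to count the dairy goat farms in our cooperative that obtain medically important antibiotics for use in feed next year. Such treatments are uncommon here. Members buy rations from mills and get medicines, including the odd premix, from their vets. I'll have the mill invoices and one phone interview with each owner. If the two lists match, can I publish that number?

Confirming invoices by interview is the usual approach, but matching lists can omit the same farms. Premixes sold by vets bypass mills, and interviews can miss those buyers too, for unknown reasons. This is known from Québec dairy cattle, so check whether it applies to your goats.

Get prescriptions and premix sales from every practice serving each farm. Compare them with your list farm by farm, for medically important drugs only, and add any extra buyers. An unfilled prescription doesn't count. If you can't get those records, publish your number as a minimum.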